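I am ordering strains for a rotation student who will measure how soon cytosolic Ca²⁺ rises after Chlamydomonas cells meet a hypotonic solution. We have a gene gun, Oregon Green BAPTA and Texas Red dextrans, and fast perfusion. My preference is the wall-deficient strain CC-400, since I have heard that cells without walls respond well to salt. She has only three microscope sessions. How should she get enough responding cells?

Order a walled wild type. Salt sensitivity does not carry over to hypo-osmotic shock, and wall-deficient cells may give her no spikes to time, whereas roughly half to two-thirds of walled cells should respond. Few strains have been examined, so she can try CC-400 alongside them.

Have her exchange the buffer abruptly for deionized water containing 50 µM CaCl₂, filming at five frames per second. Because spikes are small, she should mark onset where the green/red ratio first exceeds 1.03 times baseline for at least two consecutive frames.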